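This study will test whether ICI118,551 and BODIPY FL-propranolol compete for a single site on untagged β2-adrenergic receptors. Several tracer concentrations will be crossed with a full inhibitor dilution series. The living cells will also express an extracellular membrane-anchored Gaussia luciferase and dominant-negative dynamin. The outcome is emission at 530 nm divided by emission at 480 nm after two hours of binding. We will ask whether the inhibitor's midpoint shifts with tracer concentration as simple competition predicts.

The conventional design would incubate at room temperature and trust dynamin blockade to hold receptor numbers steady, but receptors can still reach the surface. Bystander BRET responds to their density, and under those conditions low ICI118,551 concentrations raise the signal. The resulting misfit could be mistaken for allostery. Receptor externalization is an unproven explanation, and the artifact is documented only for this pair.

All primary data will therefore come from plates incubated for two hours on ice and read promptly, unwashed, after substrate addition. A room-temperature plate will serve only as a diagnostic.

We will subtract the tracer-free ratio and normalize each series to its own tracer-only wells, with saturating competitor defining the floor. Reproducible values above 100% will be neither deleted nor hidden by a fixed plateau. If they occur on ice, we will test for optical interference in cells without transfected receptor.

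Monotonic series will receive one-site fits. We will compare their midpoints with IC50 = Ki × (1 + [tracer]/Kd), using a Kd determined on ice. Estimates will be accepted only if longer incubation leaves them unchanged, and will be reported with their temperature.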